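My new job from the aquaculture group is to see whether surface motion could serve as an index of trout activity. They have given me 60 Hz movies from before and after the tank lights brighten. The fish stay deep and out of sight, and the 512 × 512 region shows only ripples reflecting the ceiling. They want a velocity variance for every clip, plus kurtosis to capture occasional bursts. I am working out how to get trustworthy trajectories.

With no fish or floating objects visible, I'll be following ripples that deform and look interchangeable. Default Kanade-Lucas-Tomasi tracking could skip between them, and I might read those skips as bursts of activity. A tighter window would invite more confusion.

So I'll increase the window from 31 to about 129 pixels on each side, letting many ripples determine each match. I'll also cut the pyramid from three levels to one so the search stays close. The forward-backward limit will be 8 pixels, because demanding 0.25 could cost me most of my tracks.

From many starting frames, I'll follow minimum-eigenvalue points 32 frames backward and 32 forward, compute v(t) = x(t+1) − x(t), and subtract the clip's mean across all tracks.

Support for these exact settings is only qualitative. I'll therefore run a short segment at widths of 31, 65 and 129, watching overlays and counting spikes and survivors. My report must explain that this index measures smoothed image motion, and that discarding failed tracks probably lowers both variance and kurtosis.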